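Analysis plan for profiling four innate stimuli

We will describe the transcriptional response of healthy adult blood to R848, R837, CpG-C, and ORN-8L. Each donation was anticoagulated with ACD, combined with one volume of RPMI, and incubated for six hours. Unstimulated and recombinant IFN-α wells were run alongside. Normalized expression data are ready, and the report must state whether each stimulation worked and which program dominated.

A quick verdict based on interferon genes could wrongly record CpG-C and ORN-8L as failed reagents. That criterion comes from receptor biology and isolated mononuclear cells (PBMCs). In this blood preparation, we expect these oligonucleotides to produce an IL-1/NF-κB program, possibly with no interferon component at all. We expect interferon signatures from the small molecules R837 and R848.

Each well will therefore receive two scores, each calculated as 100 × (genes induced at least twofold over the donor's unstimulated well) / (genes in the set). One set comprises IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. The other comprises IFIT1, ISG15, MX1, and RSAD2.

R848 and IFN-α wells will be examined first to establish interferon production and responsiveness, respectively. Inflammation will be attributed to an oligonucleotide only after endotoxin is excluded, and will not be taken as proof of receptor dependence.

These expectations have limited support, and experience elsewhere is mixed. We will verify them by titrating both oligonucleotides in blood and PBMCs from shared donors. Interferon appearing only in PBMCs, despite valid blood controls, will suggest a matrix effect.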